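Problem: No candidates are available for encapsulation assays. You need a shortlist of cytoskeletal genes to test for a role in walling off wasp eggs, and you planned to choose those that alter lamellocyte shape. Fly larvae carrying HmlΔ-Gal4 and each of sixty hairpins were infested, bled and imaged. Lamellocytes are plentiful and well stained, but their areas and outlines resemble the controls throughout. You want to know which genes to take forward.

Likely cause: HmlΔ-Gal4 is off in lamellocytes, so these images cannot rule out any gene. Moving to atilla-Gal4 or msnF9-Gal4 still risks misses, because both start only during differentiation. Hemese-Gal4 misses most of the lymph gland and also acts in plasmatocytes.

Remedy: Rebuild the shortlist as follows. The first two steps matter most.

1. Repeat the crosses with Tep4-Gal4 (Bloomington 76750), preferably carrying UAS-Lifeact-GFP. Usually regarded as a prohemocyte driver, it also works in lamellocytes and is stronger there than atilla-Gal4. Use at least two hairpins per gene. Rearing at 25°C suffices for validated targets.
2. Include luciferase RNAi as the negative control and frl, Rac2 or Cdc42 RNAi as the positive. Proceed only if the positive gives stellate lamellocytes. WAVE and Arp2/3 are unsuitable because their loss deforms plasmatocytes while lamellocytes look normal.
3. Bleed infested third-instar larvae. Leave out prepupae, which have larger, longer lamellocytes.
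4. Allow one hour of spreading on glass coated with 0.5 mg/ml concanavalin A, then fix and stain with phalloidin and anti-Atilla.
5. Record area and circularity (4π × area / perimeter²). Score dorsal ruffles too, since capping protein loss increases them without altering the outline.
6. Stain for each target that has an antibody. Expect little signal in lamellocytes and retained signal in the plasmatocytes beside them. Depletion has been demonstrated only for Frl and WAVE, so treat unchecked negatives as provisional.
7. Verify that Atilla and GFP intensities match the controls, to guard against changed identity or driver activity.
8. If lamellocytes become scarce, retest with a later driver, because the gene may be needed in progenitors.
9. Take forward genes whose independent hairpins agree. An abnormal shape makes a gene a candidate, but only the encapsulation assay can show whether defense is impaired.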